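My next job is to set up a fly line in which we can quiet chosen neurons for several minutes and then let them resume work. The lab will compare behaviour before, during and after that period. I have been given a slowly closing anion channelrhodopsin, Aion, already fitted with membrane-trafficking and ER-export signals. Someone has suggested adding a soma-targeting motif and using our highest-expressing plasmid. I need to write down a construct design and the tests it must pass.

I need enough channel to inhibit the neurons while leaving them normal the rest of the time. The signals on this insert improve delivery to the surface, so it needs less expression than its parent. Our strongest plasmid could alter behaviour before we ever activate it, leaving a smaller response to suppress and no valid reference. Dark conductance, stray light and cellular stress are possible reasons, but none is established.

For a single line I will use 5×UAS pUAST-attB at attP2, with no Syn21 as a precaution. If we can afford two, I will compare 5×UAS and 20×UAS at that same site. I will skip Kv2.1 soma targeting, since its benefit in mammalian neurons cannot be assumed in flies.

The deciding test comes before any activating light. Animals raised in the dark on retinal must behave like parental and no-retinal controls. Seeing inhibition would tell me nothing about this, because compromised neurons can still be inhibited. If the baseline is off, I will eliminate light leaks and lower expression. I will go higher only with a normal baseline and too little silencing.

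Next comes the light dose. Open channels accumulate when closing is slow, so for larvae I will begin with 30 seconds of 460 nm at 0.08 mW/cm².

I will then check persistence and reversal in different animals. The fraction still open is roughly exp(−t/τ), and τ is about 15 minutes, so around a third remains at a quarter of an hour. Behaviour need not follow that curve exactly, and I must measure it. The reversal group gets 595 nm at 7 mW/cm² straight after activation.

The line passes if it starts normally, responds clearly less across the whole interval and recovers on reset. Some residual response is expected. The warning about overexpression comes from one opsin in one circuit, and a weak driver or different cells could need more.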